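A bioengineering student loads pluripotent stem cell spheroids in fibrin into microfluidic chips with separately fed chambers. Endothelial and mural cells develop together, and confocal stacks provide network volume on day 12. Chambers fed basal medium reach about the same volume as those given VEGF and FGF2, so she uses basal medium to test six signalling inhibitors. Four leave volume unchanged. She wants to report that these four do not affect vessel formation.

**1. Do matching control volumes make the two feeds interchangeable?**

No. Added VEGF and FGF2 favour early outward sprouting, whereas unsupplemented networks begin within the spheroids, probably using factors the cells make. Both routes can reach a similar volume, yet an inhibitor may eliminate vessels under one feed and leave them under the other. Her four negatives apply only to volume in basal medium.

**2. How should she redesign the run?**

After induction, she should give every inhibitor from day 2 to day 12 in both basal medium and medium containing 50 ng/mL VEGF and 20 ng/mL FGF2. Each feed needs vehicle chambers in the same run. She should divide treated values by the matching vehicle mean and count a change beyond control variability in either feed as a hit.

**3. What should she verify before reporting?**

Evidence for this behaviour is limited, so she should check around day 6 that supplements increase sprouting in her chips. She should also score sheets and rounded cells separately from vessels, and test the inhibitor-by-medium interaction across independent differentiations.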